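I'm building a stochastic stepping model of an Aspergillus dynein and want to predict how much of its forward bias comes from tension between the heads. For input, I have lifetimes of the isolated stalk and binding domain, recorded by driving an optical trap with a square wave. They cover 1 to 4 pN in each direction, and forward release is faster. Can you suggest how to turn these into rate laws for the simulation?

Validate those rates first, or your model could walk on a bias created by the assay. Abrupt loading can inflate forward release, although the evidence comes from a single fragment and the cause remains uncertain.

Remeasure the same preparation with stage ramps of 5–6 pN/s, using only attachments beginning at zero force. For each direction, multiply the measured loading rate by the rupture-force probability density and divide by the surviving fraction to get k(F). If the square-wave rates match, fit both sets. Otherwise, fit the ramp rates and state that the predicted bias depends on loading protocol.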